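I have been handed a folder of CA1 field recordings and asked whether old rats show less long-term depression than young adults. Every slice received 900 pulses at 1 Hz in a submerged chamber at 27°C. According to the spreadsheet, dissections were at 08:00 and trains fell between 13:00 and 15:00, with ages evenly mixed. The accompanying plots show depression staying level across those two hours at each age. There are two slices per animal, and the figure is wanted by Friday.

Before averaging, I should ask whether anything could make the old slices look worse than they are. The candidate I know is induction too soon after slicing. This kind of LTD builds up over hours in the holding chamber, and old tissue lags. Around four hours, it can show half the adult depression or less, only to catch up later. Equal rest for both groups would not protect me from that.

So when were these trains given? From 08:00 to 13:00–15:00 is five to seven hours, which is the window I would have picked. Since that guideline rests on limited evidence, I would also want to see that neither age was still climbing, and the plots show exactly that. I have no reason to request new recordings or correct anything.

I will compute 100 × (1 − mean slope 30–40 minutes after the train / baseline slope) for each slice. Then I will fit the usual model, with age as a fixed effect and rat as a random effect. I can read the estimate as the difference in LTD capacity under these conditions, and I will put the train times in the legend.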